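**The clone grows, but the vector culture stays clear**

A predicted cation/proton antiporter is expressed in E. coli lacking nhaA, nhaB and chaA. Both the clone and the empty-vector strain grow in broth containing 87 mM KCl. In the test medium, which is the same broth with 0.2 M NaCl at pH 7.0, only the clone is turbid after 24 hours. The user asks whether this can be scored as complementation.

Added potassium helps this host withstand alkali. That matters in alkaline screens for K⁺/H⁺ antiport, where KCl lets negative controls grow at pH 8.0 and raising the pH to 8.5 can eliminate real positives. Those screens call for no added KCl, pH 8.0 and a 24-hour reading.

Here, however, the selection is sodium at neutral pH, and the vector fails as it should. Keep the usual medium, including its KCl, and score the clone as complementing sodium sensitivity. The result is consistent with Na⁺/H⁺ antiport, which everted vesicles can confirm.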